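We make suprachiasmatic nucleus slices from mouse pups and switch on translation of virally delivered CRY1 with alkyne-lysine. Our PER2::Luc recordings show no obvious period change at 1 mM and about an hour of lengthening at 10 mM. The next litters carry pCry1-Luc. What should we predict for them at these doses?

Lengthening depends on added CRY1 acting with its partners, including PER2. PER2::Luc makes that partner a fusion protein, whereas pCry1-Luc leaves it native. Each measurement therefore reflects both dose and line, so copying the old value omits a term:

New lengthening ≈ old lengthening + line difference.

Provisionally set that difference at 0.7–1 h, since the fusion line responds less. Predict nearly an hour at 1 mM and about two hours at 10 mM. Multiplying would wrongly preserve the null. Evidence is thin and the mechanism untested, so pilot both lines together.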